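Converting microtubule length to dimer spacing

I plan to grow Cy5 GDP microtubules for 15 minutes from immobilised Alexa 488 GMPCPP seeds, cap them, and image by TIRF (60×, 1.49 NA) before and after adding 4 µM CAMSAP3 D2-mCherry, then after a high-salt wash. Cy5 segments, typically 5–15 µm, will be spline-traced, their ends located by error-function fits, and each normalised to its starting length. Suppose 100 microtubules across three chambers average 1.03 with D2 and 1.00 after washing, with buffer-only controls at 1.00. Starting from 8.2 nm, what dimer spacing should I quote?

A capped segment holds a fixed number of dimers along each protofilament, so its fractional length change equals the fractional change in mean spacing. End-location errors do weigh more on short segments, but fitted ends are good to roughly tens of nanometres, against extensions of 150–450 nm here. Random errors average down across 100 microtubules, and even a fixed 100 nm offset in both lengths of a 5 µm segment would change 3% by only about 0.06 percentage points. The buffer controls and reversal on washing also support real expansion.

Quote **about 8.4 nm** (8.2 × 1.03 = 8.446), a reversible increase of roughly 0.25 nm per dimer from the assumed starting spacing.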